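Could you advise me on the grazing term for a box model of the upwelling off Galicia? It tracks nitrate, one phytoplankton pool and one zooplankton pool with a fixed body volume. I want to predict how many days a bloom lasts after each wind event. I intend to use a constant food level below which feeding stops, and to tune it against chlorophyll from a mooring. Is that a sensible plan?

Using one threshold and judging it by chlorophyll is common, and it can conceal the wrong community when a model has many plankton sizes. In a California Current model of that kind, diatoms stay scarcest under a shared threshold but dominate inshore once it scales suitably with grazer volume.

Your box has one grazer of fixed size, so a volume rule would also return a single number, and there are no phytoplankton groups to misrank. Keep your constant threshold, fit it to part of the mooring record and test bloom duration on the remainder.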